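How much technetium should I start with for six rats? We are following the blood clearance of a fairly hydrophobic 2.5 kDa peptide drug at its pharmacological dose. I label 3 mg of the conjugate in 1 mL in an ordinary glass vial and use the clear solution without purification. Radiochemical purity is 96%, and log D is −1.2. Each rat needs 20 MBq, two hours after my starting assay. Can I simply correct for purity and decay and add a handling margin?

Best answer: Yes, that calculation suits your preparation.

The time to distrust it is when you label only a few micrograms of a peptide with hydrophobic residues. Untreated glass can then keep most of the tracer, even with a negative log D and an excellent chromatogram. That is when silanized vials and modest extra peptide are worth testing.

You have 3 mg in the vial. A small glass surface has limited capacity, and even if it took 10 μg, you would lose only about 0.3%. Your unlabeled conjugate already supplies a large excess of carrier, so go ahead as follows.

1. Add up the injections. Six rats at 20 MBq need 120 MBq of labeled peptide.

2. Allow for decay. With a half-life of about six hours, the fraction left after two hours is 2^(−2/6), or 0.79.

3. Allow for liquid left in the vial and needles. If you expect to deliver 0.9 mL of your 1 mL, use a recovery of 0.90.

4. Divide the requirement by recovery, purity and the decay factor. This gives 120 / (0.90 × 0.96 × 0.79), or about 176 MBq. Starting with 200 MBq leaves a reasonable margin.

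5. Check the drug dose. From a 200 MBq batch, each injection takes about 0.13 mL and contains about 0.4 mg of conjugate. Adjust the ratio of activity to peptide if your protocol calls for a different mass.

6. On the day, check purity and assay each syringe before and after injection, noting the times. Use the net injected activity when you calculate clearance.

You can keep your current vials, and there is no reason to add a formulation study. The routine syringe readings will tell you whether your handling allowance needs adjusting for the next batch.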